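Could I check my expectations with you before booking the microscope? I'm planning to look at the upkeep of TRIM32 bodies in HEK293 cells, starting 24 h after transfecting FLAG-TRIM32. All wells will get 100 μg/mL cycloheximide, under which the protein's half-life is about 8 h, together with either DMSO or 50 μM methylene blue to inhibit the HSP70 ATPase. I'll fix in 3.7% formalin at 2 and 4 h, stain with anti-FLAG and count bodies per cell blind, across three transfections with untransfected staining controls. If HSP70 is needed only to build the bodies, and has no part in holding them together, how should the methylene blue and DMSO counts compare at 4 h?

Your comparison relies on both sets of wells losing TRIM32 at the same rate, so that is the first thing to examine. With an 8 h half-life, about 84% remains at 2 h and 71% at 4 h. That shared loss cancels, but any extra degradation caused by methylene blue would not. To leave half as much protein as in DMSO, though, it would have to shorten the half-life to about 2.7 h. Disturbing a chaperone can change client turnover, but nothing here points to a threefold acceleration, and a smaller change would mostly dim the bodies without erasing them. An anti-FLAG blot of whole-cell lysates from parallel wells would check this.

Another difference is that cycloheximide stops synthesis without stopping assembly. DMSO cells could still build bodies from existing diffuse TRIM32, while inhibited cells could not. For that to open a large gap, a substantial share of the bodies would have to form within those four hours. After 24 h of expression, with the supply of new protein cut off, I would expect a small contribution. Fixing a well at time zero would show any net rise.

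Methylene blue also absorbs red light, fluoresces in the far red and can generate oxidants when illuminated, none of which DMSO matches. Keeping the plates dark, washing well and using a green secondary should make the optical effects minor. Its redox activity in the dark would mainly matter when assigning a cause to any loss you did see.

So, if HSP70 only builds the bodies, expect about the same counts in methylene blue and DMSO at 4 h, with both perhaps slightly lower or dimmer than at the start. A marked loss with methylene blue, accompanied by more diffuse staining and comparable total TRIM32, would go against that prediction and be worth confirming with an unrelated HSP70 inhibitor.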